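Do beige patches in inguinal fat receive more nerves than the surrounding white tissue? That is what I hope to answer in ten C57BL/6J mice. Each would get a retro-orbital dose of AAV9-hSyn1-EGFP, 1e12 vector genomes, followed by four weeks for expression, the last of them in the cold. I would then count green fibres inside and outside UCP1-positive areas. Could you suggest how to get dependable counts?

A quick count could tell you that beige patches have hardly any nerves when their nerves are simply unlabelled. Systemic AAV9-hSyn1 can miss this depot's tyrosine hydroxylase (TH) and CGRP axons, including the sympathetic fibres most relevant to beiging. Because this differs from one lab to another, find out how your stock performs before using the ten mice.

Take a few animals through the planned protocol, together with a saline control for autofluorescence. Co-stain their fat for GFP, TH and CGRP, and locate the beige patches on adjacent sections. Inside and outside the patches, score how many axons of each class contain GFP. You need those markers, as GFP staining alone will not retrieve missed fibres.

Good coverage of both classes means you can proceed with hSyn1. Otherwise, repeat with EF1α, which labels both in this depot, keeping the same capsid, reporter, dose and route. Question the injection, titre and capsid only if that fails too. If it reveals the missing axons, accept its higher background and do your counts with EF1α.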